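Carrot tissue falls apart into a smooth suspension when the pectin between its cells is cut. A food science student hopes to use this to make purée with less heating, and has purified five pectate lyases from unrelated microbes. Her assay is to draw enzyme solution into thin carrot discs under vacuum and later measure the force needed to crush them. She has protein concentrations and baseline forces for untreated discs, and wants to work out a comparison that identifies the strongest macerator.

Every softening measurement reflects both the enzyme's power and the fraction of that power available at the surrounding pH. Pectate lyase optima can lie about five pH units apart, so in any one buffer that fraction may be near one for some candidates and near zero for others. Equal treatment can therefore reverse the order she is looking for.

It follows that she must first measure each pH curve. She prepares 50 mM acetate, MES, Tris and glycine from pH 3.8 to 10, with overlaps to separate buffer identity from pH. To 190 µL containing 0.2% polygalacturonate and 0.1 mM calcium chloride, she adds 10 µL of desalted enzyme. Each cleavage creates a double bond absorbing at 235 nm, with a coefficient of 4.6 per millimolar per centimeter. After subtracting matching blanks, Beer's law gives

rate (µmol/mL/min) = absorbance change per minute ÷ (4.6 × path length in cm).

Next she removes the handicap by dialyzing each enzyme at its peak, or the nearest pH where it is stable. Phosphate is excluded because it precipitates calcium. Since dialysis can cost protein, she spins and remeasures concentration and activity. Dose also drives softening, so she equalizes calcium and uses one concentration from 0.3 to 0.5 mg/mL, diluting if the discs all collapse.

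Different buffers may themselves alter firmness. Each enzyme's effect is therefore the crushing force with its own final dialysate minus the force with enzyme. A harsh buffer is weakened or moved toward neutral, and inactivated enzyme, preferably a catalytically dead variant, tests whether cleavage is responsible.

She crushes paired discs at about five hours and daily for up to a week, noting any drying separately. She reassays weak candidates before rejecting them and attaches a pH to every rank.

The supporting evidence is narrow and comes from leaves, so she should also run one shared buffer to gauge the effect in carrot. That buffer alone suffices if the curves are alike. If the purée must have a set pH, she also compares the enzymes there.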